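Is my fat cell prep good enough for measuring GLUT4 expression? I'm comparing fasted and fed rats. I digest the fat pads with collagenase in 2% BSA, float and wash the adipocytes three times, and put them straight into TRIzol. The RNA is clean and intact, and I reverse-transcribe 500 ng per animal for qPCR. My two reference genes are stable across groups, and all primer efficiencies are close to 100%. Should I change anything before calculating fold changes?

You can keep your prep. BSA causes trouble when adipocyte lysates are measured by protein content, because it lingers after washes, inflates the total and can mimic GLUT4 on an immunoblot. For that work you would leave it out from digestion onward. You are measuring purified RNA against reference transcripts, so albumin contributes to neither your signal nor your denominator.

Subtract the mean reference Ct from the GLUT4 Ct for each rat, then subtract the fed group's average to obtain ΔΔCt. Report 2^(−ΔΔCt), and run your statistics on the ΔCt values.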